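At a glance, I'd have taken a plausible RepeatMasker total for a genome's full repeat content. But the standard pipeline seeks dispersed elements and short repeating units. Long tandem arrays can slip past, and it takes a separate search to find them.

I'd also have read a fading peptide signal in a protease assay as cutting. Yet oxidation shifts an intact peptide's mass, taking it out of a mass spectrometer's chosen window. Both methods recognise certain forms and treat the others as missing.

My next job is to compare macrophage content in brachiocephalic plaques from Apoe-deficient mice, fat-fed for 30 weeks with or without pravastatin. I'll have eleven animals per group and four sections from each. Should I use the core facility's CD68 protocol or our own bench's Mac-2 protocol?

Again I'm asking one detector for a total, and a change of form could pass for a change of amount. Macrophages without galectin-3, the Mac-2 antigen, are my tandem arrays or oxidised peptide. They are known to dominate old plaques and become less common with statin treatment. Mac-2 would therefore miss more in my controls, making an effective drug look useless.

Since Mac-2 sees only a shifting subset, I'll measure the total with CD68. Unlike the peptide signals, these mustn't be added, because they overlap. I'll co-stain for Mac-2 and nuclei, count each entire plaque, and report the Mac-2-positive fraction of CD68-positive cells separately for every mouse.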